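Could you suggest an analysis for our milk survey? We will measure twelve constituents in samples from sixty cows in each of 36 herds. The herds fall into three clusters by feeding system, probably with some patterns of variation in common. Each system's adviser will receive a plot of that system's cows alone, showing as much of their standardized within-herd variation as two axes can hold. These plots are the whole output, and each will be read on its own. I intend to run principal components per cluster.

Your intended analysis suits the job. Separate cluster fits become misleading when someone uses them to judge which components are shared, because under moderate noise identical components often fail the usual .95 congruence criterion. If that were your question, I would fit all herds jointly.

Your advisers, though, each need the best two-axis picture of their own cows. The first two principal components of each cluster give exactly that. Requiring common loadings could not capture more of that cluster's variance, and agreement between clusters plays no part in what you deliver.

Start by centering and scaling each constituent within each herd, since within-herd variation is what you want to display. Then stack the herds belonging to one feeding system and fit principal components to that table. Plot the cows on the first two, state the percentage of variance each explains, and label the axes from that system's own loadings. Repeat for the other two systems, and send out the three plots as planned.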